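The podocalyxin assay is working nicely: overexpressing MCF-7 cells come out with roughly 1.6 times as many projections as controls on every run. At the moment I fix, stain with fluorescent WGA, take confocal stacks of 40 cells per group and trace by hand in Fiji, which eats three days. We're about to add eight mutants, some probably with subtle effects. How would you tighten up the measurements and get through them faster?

Automate the tracing and spend the time saved on independent repeats, since variation between runs will probably limit your detection of subtle mutants.

1. Use your traced stacks as a benchmark. Write a Fiji macro that segments the cell body, applies Tubeness to the WGA channel, then skeletonizes and counts projections. Tune it on half the images and check that it recovers the 1.6-fold effect in the rest. FiloQuant is a good ready-made option for edge projections.
2. Choose one primary readout, such as projections per 100 µm of free edge. For crowded apical microvilli, use ilastik to measure the fraction of surface covered instead.
3. Measure podocalyxin per cell, ideally by surface staining after fixation, and compare matched expression ranges. Otherwise, poor trafficking will look like lost activity. WGA is probably fine here, but trace a few cells in both channels once, since any thin projections it misses could shrink your differences.
4. Move to multiwell glass plates with saved stage positions and fixed settings. Include wild type and empty vector every time, and review the overlays blind.
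5. Start with 50 to 100 cells per group in four or five independent runs. Analyze run means with run as a blocking factor, using Dunnett's test against wild type.

A mutant with half the activity would give about 1.3-fold over control, only 19% below wild type. Use the scatter in your existing runs to calculate how many repeats that needs before you start.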